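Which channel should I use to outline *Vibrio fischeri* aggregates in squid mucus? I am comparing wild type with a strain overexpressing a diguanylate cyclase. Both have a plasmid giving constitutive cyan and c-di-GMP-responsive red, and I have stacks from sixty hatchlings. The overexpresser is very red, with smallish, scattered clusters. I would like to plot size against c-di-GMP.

Most people would outline in cyan and read red from the same objects, but that assumes the sensor leaves aggregation alone. A sensor that behaves in culture can scatter the strain that expresses it most in the host. Your small clusters could be this artifact, and no channel choice would repair it.

Before plotting, remake both strains with constitutive GFP in place of the sensor. Run all four versions in separate hatchlings at one dose, imaging at about three hours. Put most animals in the GFP groups and get your sizes and counts there, zeros included.

Look at the overexpresser first. Do its two versions agree in area, number and compactness? Check wild type too, although its passing says nothing about the overexpresser.

For a strain that passes, subtract each channel's background and divide red by cyan. For one that fails, leave its sensor data off the plot, say its host level could not be reliably determined, and try constitutive mCherry to see which construct misleads.

Support for this effect is only qualitative, so do the comparison before blaming your plasmid. Scattering alone does not prove high c-di-GMP.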